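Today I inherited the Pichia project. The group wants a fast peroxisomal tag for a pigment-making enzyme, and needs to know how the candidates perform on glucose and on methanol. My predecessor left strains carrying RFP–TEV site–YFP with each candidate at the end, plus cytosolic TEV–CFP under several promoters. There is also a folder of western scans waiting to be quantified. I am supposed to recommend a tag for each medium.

The obvious move is to score full-length bands, but that would count anything cut after import as a failure to import. Peroxisomes accept assembled complexes, so TEV probably gets carried in on the reporter. I can't assume that is proven in Pichia, though mostly cut protein with mostly peroxisomal RFP would point to it.

I need RFP's location, since cleavage inside won't let it back out. I'll take live confocal images with fixed, unsaturated settings, segment on YFP, and subtract background. Mean peroxisomal RFP over mean cytosolic RFP gives me B, and the approximate fraction imported before cutting is f = Bv/(Bv + 1 − v).

Methanol greatly enlarges the peroxisomal compartment, so I need a separate volume fraction v for each medium, from mean peroxisome volume times number per unit cell volume. Otherwise I would misread equal brightness ratios as equal import.

Within each medium, I'll recommend the tag with the highest f at matched CFP, with RFP measurable in both compartments. First I'll confirm puncta without protease and diffuse RFP without a tag.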